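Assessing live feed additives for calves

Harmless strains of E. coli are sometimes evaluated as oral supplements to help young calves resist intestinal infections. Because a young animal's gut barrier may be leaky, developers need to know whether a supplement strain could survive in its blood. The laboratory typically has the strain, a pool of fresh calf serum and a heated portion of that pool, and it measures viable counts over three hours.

Most workers would begin with an overnight LB culture and take falling counts as reassurance. However, E. coli that serum kills after LB can replicate in it after growth in M9 glucose. Prepare the strain in both media, wash and assay the cells promptly, and base the assessment on the higher value of CFU(t)/CFU(0) in normal serum. Bacteria taken directly from mouse feces have resembled minimal-medium cultures, but this evidence is sparse and may not carry over to cattle. Where possible, confirm with uncultured cells from animals colonized with that strain alone.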